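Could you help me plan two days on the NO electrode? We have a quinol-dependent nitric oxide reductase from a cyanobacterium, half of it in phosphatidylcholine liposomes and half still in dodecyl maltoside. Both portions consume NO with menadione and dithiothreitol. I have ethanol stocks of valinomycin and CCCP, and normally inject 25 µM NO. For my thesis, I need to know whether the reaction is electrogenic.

Spend the first day on the detergent portion. Valinomycin may inhibit your enzyme, and losing around 30% would turn a true doubling into about 1.4-fold, even with CCCP added afterwards. That estimate rests on a single enzyme, so you need your own.

1. Measure activity with ethanol, valinomycin, 10 µM CCCP, and both ionophores, keeping your usual donor. Divide each rate by the ethanol rate.

2. If CCCP gives nearly 1, make it your sole uncoupler. Otherwise, screen another protonophore.

3. On day two, record fresh liposomes with and without it until the NO is gone.

4. Locate the activity peak, probably at 5–10 µM NO, and divide uncoupled by coupled rate at that same concentration. Slopes just after injection can understate this ratio because excess NO preferentially inhibits uncoupled turnover.

5. Repeat with phenazine methosulfate/ascorbate, and check that a cytochrome c-dependent NO reductase shows no stimulation under matched conditions.

With those controls passed, a repeatable ratio around 2 supports electrogenicity. A ratio around 1 calls for direct potential measurements, since the limiting step might ignore the gradient.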